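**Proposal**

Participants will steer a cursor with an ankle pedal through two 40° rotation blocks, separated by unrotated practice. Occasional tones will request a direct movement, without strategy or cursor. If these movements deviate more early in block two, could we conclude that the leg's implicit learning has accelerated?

**Review**

This inference needs a suppressed process to contribute nothing, but remnants can become substantial when conditions favour them. A few bacteria surviving in irradiated soil can multiply once it is wetted, inflating counts attributed to an added strain.

Here the survivor would be aiming, which surges on reexposure and would be attributed to implicit learning. That probably happens with hand movements. For ankles it is a suspicion, but enough to block your conclusion.

Add a version without tones, recording intended aim before every movement in both blocks and subtracting it from movement direction. Close each block with ten cursor-free cycles aimed straight. A real gain should survive the subtraction. If learning shrinks instead, compare it with first-time learners given equal unrotated practice, since that feedback can itself depress adaptation.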